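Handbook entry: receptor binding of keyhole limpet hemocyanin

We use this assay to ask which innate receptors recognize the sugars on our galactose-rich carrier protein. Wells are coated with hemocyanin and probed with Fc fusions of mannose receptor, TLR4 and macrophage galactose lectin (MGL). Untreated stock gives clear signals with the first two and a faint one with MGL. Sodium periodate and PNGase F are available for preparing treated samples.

1. Write a separate prediction for each receptor. After periodate, expect mannose receptor and TLR4 binding to fall and MGL binding to rise. Oxidation needs vicinal diols, so 3-substituted galactose and GalNAc survive, and damage to outer sugars may expose them. This explanation is unproven, but oxidized protein cannot serve as a sugar-free blank.

2. Coat native, mock-treated, oxidized and PNGase F-digested protein together. Use several periodate doses, because the balance between exposure and destruction may shift.

3. Expect digestion to lower the two strong signals while leaving MGL about the same. The enzyme spares O-glycans and N-glycans with core α1-3 fucose. Include dissociated, undigested protein, since digestion can disassemble oligomers.

4. Probe coated wells with several labeled lectins to see which sugars remain. Oxidized protein itself may label poorly.

5. Verify any increase by reducing residual aldehydes, then testing inhibition with EDTA and with GalNAc. This distinguishes sugar recognition from aldehyde capture.

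6. Record both treatments as partial, because surviving binding may still depend on glycans.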